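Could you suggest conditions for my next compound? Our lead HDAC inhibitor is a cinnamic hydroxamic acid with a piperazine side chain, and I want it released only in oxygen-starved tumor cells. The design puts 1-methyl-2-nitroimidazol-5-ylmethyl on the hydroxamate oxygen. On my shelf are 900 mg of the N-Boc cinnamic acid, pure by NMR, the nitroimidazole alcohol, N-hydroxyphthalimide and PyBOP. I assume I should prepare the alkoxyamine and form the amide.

Skip that alkoxyamine, because it decomposes too readily for dependable coupling. Build the hydroxamic acid first, leaving Boc in place: use carbonyldiimidazole (1.5 equivalents, THF, one hour), followed by hydroxylamine hydrochloride (2 equivalents, 18 hours).

Convert your alcohol to its chloride, a hazardous alkylator. In a small pilot, treat the hydroxamic acid with NaH (1.0–1.1 equivalents) in dry DMF at −5 °C for 20 minutes. Add equimolar chloride and stir for 18 hours, reaching room temperature. Never heat NaH/DMF, which can run away. Expect roughly 70–85%, verify O-attachment by carbon NMR, and remove Boc last.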